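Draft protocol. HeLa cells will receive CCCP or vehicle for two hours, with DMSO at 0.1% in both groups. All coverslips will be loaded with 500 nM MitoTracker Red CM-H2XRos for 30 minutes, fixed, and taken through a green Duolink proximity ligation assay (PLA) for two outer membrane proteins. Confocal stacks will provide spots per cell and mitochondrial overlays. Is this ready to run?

Comments. A solvent effect is the usual objection, but the DMSO is matched.

The weaker point is that a marker meant to provide context is present in the sample being quantified. If a marker interferes with a measurement, applying it to every group cancels the error only when every group is affected equally.

This MitoTracker can lower PLA counts, by an unknown mechanism and with no available correction factor. Its uptake also depends on membrane potential, which CCCP collapses. Vehicle cells might therefore lose more spots, making CCCP appear to bring the proteins together or hiding a real decrease. Revise the draft so that no counted cell receives dye.

1. Seed counting and localization coverslips in parallel for each treatment.
2. Load only the localization set, and keep MitoTracker off the counting set's negative controls too.
3. Fix both sets in 4% paraformaldehyde and carry them through PLA together.
4. Count dye-free spots per nucleus in whole-cell projections, at a common threshold.
5. Show location in single planes from the stained set, loading it before CCCP or vehicle is added because depolarized mitochondria take up little dye, and use a TOMM20 antibody counterstain instead if the outline is lost.
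6. Measure mitochondrial content by immunofluorescence on additional coverslips, since potential differs between groups.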